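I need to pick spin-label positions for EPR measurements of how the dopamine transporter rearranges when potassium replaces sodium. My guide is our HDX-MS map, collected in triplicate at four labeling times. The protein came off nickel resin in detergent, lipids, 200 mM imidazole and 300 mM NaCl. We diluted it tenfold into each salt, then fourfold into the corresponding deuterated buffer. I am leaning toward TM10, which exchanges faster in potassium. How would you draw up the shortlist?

First establish which differences survive without imidazole. Both samples received the same amount, but its effect subtracts out only if both states respond alike. In the related serotonin transporter, it can increase exchange in TM10 and the TM12/C-terminal helix in K+, with little effect in Na+. That evidence concerns a single protein in detergent, so your TM10 signal needs testing and may yet be real.

1. Work out the exposure by dividing by the cumulative dilution. You had 20 mM imidazole during equilibration and 5 mM during labeling, and neither can be assumed inert. Your potassium sample also contained 30 mM and then 7.5 mM sodium.
2. Transfer fresh protein into each target buffer by size exclusion or dialysis. Keep detergent and lipids unchanged, and verify that it still binds ligand.
3. Prepare Na+ and K+ samples, each with and without imidazole. Use 20 mM for equilibration and 5 mM for labeling, with pH matched. Testing sodium alone could miss the effect, and repeating the original design would simply reproduce it.
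4. At each time, calculate each peptide's uptake difference, ΔD = D(K+) − D(Na+). Subtract ΔD without imidazole from ΔD with it to obtain the bias. For independent samples, its standard error is √Σ(s²/n), summing over all four conditions with their standard deviations s and replicate counts n.
5. Look for differences beyond your own error at consecutive times. Two-state thresholds of 0.3–0.5 deuterons are only a rough guide to sensitivity.
6. Shortlist regions from the imidazole-free map, including any protection that was previously masked. Drop signals that vanish on removal and return on add-back.

Then choose accessible positions within the surviving regions. Until that is done, report the TM10 increase alongside the residual imidazole concentration and leave its cause open.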